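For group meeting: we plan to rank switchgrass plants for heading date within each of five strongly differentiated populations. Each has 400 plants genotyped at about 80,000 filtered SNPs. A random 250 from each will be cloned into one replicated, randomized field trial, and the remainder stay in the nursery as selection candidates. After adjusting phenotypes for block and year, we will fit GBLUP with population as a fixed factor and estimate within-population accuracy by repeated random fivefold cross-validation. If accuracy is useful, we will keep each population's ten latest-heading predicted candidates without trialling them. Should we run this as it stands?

The main issue is whether cross-validation measures the prediction that will actually be used. With strongly differentiated switchgrass populations, differences in mean heading date could produce an impressive pooled correlation even if the model could not rank plants within any population. Here, however, population is a fixed factor, and both accuracy and selection are defined within populations, so those differences earn no credit.

Relatives shared between folds are the next concern. They inflate accuracy when the target is unrelated material or a later generation. But the 250 trial plants are a random sample of the same 400 that supply the 150 candidates, so candidates should be about as related to the training set as the withheld plants are. Random folds therefore mimic the intended use. Each fit trains on only 200 plants per population, which should make the estimate slightly conservative for the final model.

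The data also look adequate. Heading date is generally quite heritable, clonal replication and randomization limit environmental confounding, and 80,000 SNPs should describe relationships well. Nursery conditions cannot bias the ranking, since candidates contribute only genotypes. Marker effects may differ among populations, but any resulting weakness should appear in the separate accuracy estimates before selection.

Finally, keeping ten of 150 without trialling them will produce some individual mistakes. That is the ordinary cost of genomic selection, and useful accuracy should still make the selected group later on average.

None of these risks undermines the design, so it can be run as it stands, with good confidence that the validation reflects the decision being made.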